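When total bacterial signal levels off in broth seeded from a cattle swab, it is easy to think that every species has finished growing. But *Histophilus somni* peaks hours afterward, and a prompt harvest undercounts it.

Impatiens buds invite a similar misreading. After the conventional two or three days with gene-delivering bacteria, they seem resistant to genetic modification. For reasons still unknown, they need about six. Both organisms are underrated because they are timed by another's clock.

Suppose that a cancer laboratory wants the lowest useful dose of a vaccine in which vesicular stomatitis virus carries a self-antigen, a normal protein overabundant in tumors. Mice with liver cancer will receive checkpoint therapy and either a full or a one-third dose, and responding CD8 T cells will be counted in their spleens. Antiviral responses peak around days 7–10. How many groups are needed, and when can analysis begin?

Scheduling around that peak would again let the quickest responder decide when everyone is judged. Antiviral cells are the broth's early growers, while self-reactive cells are the latecomers, and an effective lower dose could be dismissed.

Responses to such an antigen can strengthen between days 10 and 30 after the last injection. A one-third dose, as used in three-vaccine pools, can register nothing early and be positive late, although the evidence is limited.

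Unlike broth, spleens cannot be sampled repeatedly. Plan five groups: both vaccine doses, an irrelevant-antigen vector at each dose, and checkpoint therapy alone. Duplicate them for days 10 and 30, and reject neither dose nor antigen until the day 30 counts are in.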